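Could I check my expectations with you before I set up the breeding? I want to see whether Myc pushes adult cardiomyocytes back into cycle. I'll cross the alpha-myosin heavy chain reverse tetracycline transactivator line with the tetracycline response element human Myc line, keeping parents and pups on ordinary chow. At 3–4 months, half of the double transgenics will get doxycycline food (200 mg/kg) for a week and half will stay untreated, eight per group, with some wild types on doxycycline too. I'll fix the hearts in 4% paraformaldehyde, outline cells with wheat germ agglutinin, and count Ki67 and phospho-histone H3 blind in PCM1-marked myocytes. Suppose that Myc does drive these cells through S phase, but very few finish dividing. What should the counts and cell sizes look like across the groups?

Your reverse transactivator needs doxycycline to switch Myc on, so ordinary chow should keep it off through development. Leaky expression could raise the baseline, but it would have to be substantial to rival a week of induction. Comparing untreated double transgenics with your wild types should reveal that.

The readout needs a little care because PCM1 leaves the nuclear rim during mitosis, so you could miss some dividing myocytes. That would trim the phospho-histone H3 count without erasing the Ki67 difference, since most cycling cells will be in interphase. Your membrane outlines, ideally with a troponin stain, will help assign mitotic figures.

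I'd expect both control groups to have similar cell sizes, Ki67 well below 1% of myocyte nuclei, and almost no phospho-histone H3. Induced hearts should show a clear Ki67 rise, as a rough guess to several percent or more. Phospho-histone H3 should also rise, but in far fewer cells, because it marks only late G2 and mitosis. It could stay near baseline if cells stall earlier, while cells that enter mitosis and fail cytokinesis will still stain. Myocyte cross-sections should be larger, with enlarged or additional nuclei and little change in total cell number. You shouldn't see a substantial population of small daughter cells.

So go ahead with the breeding. That pattern would support cycle re-entry with growth, although neither marker proves completed division or its absence. To confirm your scenario directly, add EdU and measure ploidy and nuclei per cell in dissociated myocytes.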